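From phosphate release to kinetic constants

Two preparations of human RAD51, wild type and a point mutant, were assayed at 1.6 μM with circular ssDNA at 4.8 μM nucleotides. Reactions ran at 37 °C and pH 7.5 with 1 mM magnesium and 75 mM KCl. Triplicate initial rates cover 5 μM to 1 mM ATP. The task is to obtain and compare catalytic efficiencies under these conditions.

Using only the highest ATP point would miss differences in Km. Another error arises when excess ssDNA depresses wild-type turnover, but here 4.8/1.6 gives three nucleotides per protomer. There is no excess, so ordinary analysis applies.

At steady state, ATP binding balances release and hydrolysis, making the occupied fraction of sites approximately [ATP]/(Km + [ATP]). Each occupied site turns over at kcat. Multiplying by the protomer concentration gives v = kcat[E][ATP]/(Km + [ATP]). Fit both existing datasets with [E] = 1.6 μM, and compare kcat/Km.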